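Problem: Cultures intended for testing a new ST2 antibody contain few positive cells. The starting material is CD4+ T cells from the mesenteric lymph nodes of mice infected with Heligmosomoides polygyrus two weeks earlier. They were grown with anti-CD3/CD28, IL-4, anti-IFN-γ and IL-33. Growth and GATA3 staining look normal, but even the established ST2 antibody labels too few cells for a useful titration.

Remedy: Start again without anti-CD3/CD28. Infection has already primed these cells, and restimulation lowers both the frequency and number of ST2+ cells, even with IL-33 present.

Culture total CD4+ cells at 0.5 million/mL in uncoated wells for five days, using complete RPMI with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Expect about half of the Th2 cells to become ST2+ and tissue-resident-like. IL-4 and anti-IFN-γ are unnecessary. TSLP raises yield only together with IL-25, each at 25 ng/mL. Confirm staining against an IL-2-only well.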